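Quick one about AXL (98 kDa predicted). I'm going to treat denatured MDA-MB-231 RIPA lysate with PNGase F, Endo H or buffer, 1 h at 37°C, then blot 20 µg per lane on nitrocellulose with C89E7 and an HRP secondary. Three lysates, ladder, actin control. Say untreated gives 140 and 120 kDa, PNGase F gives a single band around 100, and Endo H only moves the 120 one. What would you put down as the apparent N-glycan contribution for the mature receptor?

I first need to decide which band is the mature receptor. The 120 kDa species is Endo H sensitive, which fits a high-mannose precursor. The 140 kDa species resists Endo H but responds to PNGase F, which fits Golgi-processed AXL. Since both collapse to about 100 kDa, the relevant comparison is 140 against 100.

I then ask whether the sizing errors cancel. Both bands are read against the same ladder, so a shared offset largely drops out, but glycosylated AXL differs from the standards and from its digested form in how it binds SDS. Glycans bind little SDS and add drag, so the shift usually exceeds their chemical mass. That error does not cancel and could be large, since roughly six complex glycans at 2–3 kDa each would weigh only about 12–18 kDa. It would matter for a claim about true mass, but an apparent contribution is defined by the mobility shift, so the answer stands.

I also wonder whether the 100 kDa band is a fair baseline. Incomplete digestion, other modifications or proteolysis during the incubation could move it, and the 98 kDa prediction includes a signal peptide that the mature protein lacks. These would need to shift it by around 10 kDa to alter a rounded answer. A single product near the predicted size from denatured material argues against that, and the buffer-only incubation controls for lysate proteases. Any O-glycans remain on both sides of the subtraction, and using the measured band avoids relying on the prediction.

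I would put down about 40 kDa of apparent N-glycan contribution for mature AXL, from 140 minus 100, or roughly 29% of its apparent mass, described as the PNGase F-sensitive shift on SDS-PAGE. The corresponding figure for the Endo H-sensitive precursor is about 20 kDa.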